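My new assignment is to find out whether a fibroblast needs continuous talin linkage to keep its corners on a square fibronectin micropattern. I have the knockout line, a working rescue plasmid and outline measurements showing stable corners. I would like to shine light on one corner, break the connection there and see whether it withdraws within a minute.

A noncovalent bond can carry talin's load: AsLOV2-Zdk2 holds for minutes in darkness, yet yields to faint blue light. Covalent PhoCl sounds safer, but pulling won't necessarily free it within my minute. So I'll rescue with head–mCherry–AsLOV2 plus Zdk2–YPet–rod, picking V416L so that fewer links reform between flashes. One corner gets repeated 458 nm pulses, initially 3 mW/cm² with four scan iterations. I'll look for chain separation using only 514 and 561 nm. Unlit corners should keep their adhesions, as should illuminated cells carrying light-insensitive AsLOV2.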